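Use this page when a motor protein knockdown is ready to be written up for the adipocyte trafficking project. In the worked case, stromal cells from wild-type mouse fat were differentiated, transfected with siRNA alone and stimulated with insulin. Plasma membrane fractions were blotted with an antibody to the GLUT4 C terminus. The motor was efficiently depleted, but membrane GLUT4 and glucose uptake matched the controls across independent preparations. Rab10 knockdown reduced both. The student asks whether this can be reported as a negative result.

Yes, it can. Doubt would arise if the cells expressed a tagged GLUT4 construct, because such reporters can conceal the effect of losing a gene and their negatives need repeating in cells without them. Here the cells are wild type and received only siRNA, so the blot already shows the endogenous transporter. Follow the standard analysis.

1. Normalise each GLUT4 band to a plasma membrane marker, since membrane recovery varies between samples.
2. Compare knockdown with non-targeting siRNA within each preparation, treating basal and stimulated samples separately. Pairing prevents differences in differentiation from obscuring the comparison.
3. Show GLUT4 in whole lysates, so that readers can distinguish its abundance from its distribution.
4. Present glucose uptake and the Rab10 control beside the blots. Uptake provides functional support, and Rab10 demonstrates that a defect would have been visible.
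5. Give the effect estimate, its uncertainty and the depletion achieved, because these set the limits of the claim. Then write that reducing the motor did not measurably alter insulin-stimulated GLUT4 translocation in these cells.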